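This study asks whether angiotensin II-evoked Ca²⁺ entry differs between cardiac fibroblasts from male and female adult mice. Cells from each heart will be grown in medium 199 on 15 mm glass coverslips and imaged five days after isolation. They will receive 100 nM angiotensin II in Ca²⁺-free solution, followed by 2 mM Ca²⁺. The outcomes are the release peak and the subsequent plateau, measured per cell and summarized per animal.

The conventional design would seed thinly and analyze well-separated cells. However, such cells acquire myofibroblast features by day five, with reduced release and often undetectable entry, so the sexes could appear identical because both have lost the response.

We will therefore analyze only fields exceeding about 300 cells/mm². To obtain them, cells pre-plated for 24 hours will be seeded on dry glass as 10,000 cells in 10 µL, covering a spot at most 6 mm wide. Medium will be topped up after one to two hours of humidified attachment. Cultures will spend at least their final 24 hours in 0.01% bovine serum albumin without serum.

Measurement regions will lie within single cells, away from the patch margin. Before comparing sexes, we will confirm similar nuclear counts per area, assess α-smooth muscle actin on parallel coverslips, and verify that controls show both release and entry. Unequal growth could otherwise pass for a sex difference.

The density cutoff has little evidence behind it. If pilot controls lack entry, we will revisit it with a seeding series before collecting the main data.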